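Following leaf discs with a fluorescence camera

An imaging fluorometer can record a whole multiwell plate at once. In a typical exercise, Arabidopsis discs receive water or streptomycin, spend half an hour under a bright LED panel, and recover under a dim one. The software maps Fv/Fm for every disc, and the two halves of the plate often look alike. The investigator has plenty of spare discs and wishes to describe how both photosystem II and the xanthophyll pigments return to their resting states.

Discs with identical Fv/Fm can contain different amounts of zeaxanthin. Streptomycin can slow its epoxidation even after stress too mild to separate the treatments on the image. Although zeaxanthin epoxidase (ZEP) is encoded in the nucleus, it appears to be affected indirectly, perhaps by the interruption of photosystem II repair. The plate must therefore supply pigment samples from both treatments at every time point.

Allocate enough independent plants, judged from pilot variance, to detect a difference of around ten percentage points in de-epoxidation. Infiltrate dark-adapted discs for one hour with water or 3 mM streptomycin. Give 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then lower the light to 10–20 µmol photons m⁻² s⁻¹. Do not leave the plate in the dark imaging cabinet, because ZEP needs light to work fully.

Harvest before exposure, immediately afterwards and at intervals up to four hours. Each time, darken the chosen discs for five minutes, image them and freeze them for HPLC. From violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), obtain

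DEPS = 100 × (Z + 0.5A)/(V + A + Z).

Curves that peak together and then separate, with the treated discs staying higher, indicate reduced epoxidation whatever the images show.

Three checks support the interpretation. To verify uptake, give extra discs eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C, and confirm that streptomycin prevents Fv/Fm recovery over 16 hours. To test direct inhibition, follow epoxidation after adding the drug to thylakoids from preilluminated leaves. Before proposing degradation, blot ZEP and D1 against PsbS and the large Rubisco subunit, using whole-leaf extracts because about half of ZEP can be stromal.

The mild-stress effect rests on little evidence and should be confirmed in the material at hand. ZEP breakdown is known only from severe, cold stress, and other translation inhibitors need their own pigment comparison.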